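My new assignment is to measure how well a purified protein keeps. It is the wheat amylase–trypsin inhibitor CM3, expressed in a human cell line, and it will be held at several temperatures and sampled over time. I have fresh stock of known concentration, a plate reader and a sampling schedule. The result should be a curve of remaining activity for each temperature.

Stability curves come from dividing a stored sample's activity by that of fresh material, so every point depends on a measurable starting value. Wheat-derived preparations earned this family its name, but a single recombinant subunit may inhibit neither amylase nor trypsin. Those assays could leave me without a denominator, and they would not prove misfolding either.

CM3 from 293T cells can inhibit α-glucosidase, so I will begin there. The evidence is limited and may not transfer to my preparation. Before the clock starts, I will check that fresh stock gives a dose response, that acarbose inhibits, and that a mock purification does not.

At each sampling, I will incubate CM3 dilutions with yeast α-glucosidase for 10 minutes at 37 °C, add p-nitrophenyl-α-D-glucopyranoside, and track absorbance at 405 nm. With background slopes removed, I = 1 − (sample slope / matched buffer slope). I will plot 100 × IC50(fresh) / IC50(stored). If inhibition never reaches 50%, I will plot 100 × I(stored) / I(fresh) at one dose where the response is roughly proportional.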